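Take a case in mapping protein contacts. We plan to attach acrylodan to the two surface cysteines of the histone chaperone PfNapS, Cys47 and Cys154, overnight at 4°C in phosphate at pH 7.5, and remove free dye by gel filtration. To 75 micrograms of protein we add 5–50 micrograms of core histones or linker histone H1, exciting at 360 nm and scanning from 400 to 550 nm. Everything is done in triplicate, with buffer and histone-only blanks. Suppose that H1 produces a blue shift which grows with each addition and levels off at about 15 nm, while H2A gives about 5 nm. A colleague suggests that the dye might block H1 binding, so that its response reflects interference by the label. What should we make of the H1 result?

We start with where the signal comes from. Acrylodan emits at shorter wavelengths when its surroundings become less polar, as when a binding partner shields it from water. Free dye has been removed and the blanks account for histone background, so the shift reports on dye attached to PfNapS.

If the label prevented H1 from binding, we would expect the spectrum to stay where it was. Instead, it moves with each addition and reaches a plateau, as expected when a limited number of sites fill. The dye could alter the affinity somewhat, which would matter if we wanted a binding constant for the unlabelled protein, but blocked binding cannot explain this response. The larger shift than with H2A reflects a greater change around the dye and need not mean tighter binding.

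We conclude that H1 binds labelled PfNapS and makes the environment of one or both labelled cysteines less polar, consistent with contact near those residues or a binding-induced change in conformation.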